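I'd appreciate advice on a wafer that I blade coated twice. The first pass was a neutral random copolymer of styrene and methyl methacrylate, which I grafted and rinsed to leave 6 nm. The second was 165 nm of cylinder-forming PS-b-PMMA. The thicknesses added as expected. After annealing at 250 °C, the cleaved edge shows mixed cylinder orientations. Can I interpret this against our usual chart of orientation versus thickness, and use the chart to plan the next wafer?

Two coats of a block copolymer can order differently from one equally thick coat, apparently because each forms domains before the boundary between them heals. That requires two layers capable of microphase separation. Your first pass was a random copolymer, which forms no domains and simply sets the surface preference. You therefore have one ordinary 165 nm film on a neutral substrate. Read your chart at that thickness, for the same polymer and anneal. Then coat the next wafer at a thickness listed as vertical and inspect its cleaved edge as usual.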